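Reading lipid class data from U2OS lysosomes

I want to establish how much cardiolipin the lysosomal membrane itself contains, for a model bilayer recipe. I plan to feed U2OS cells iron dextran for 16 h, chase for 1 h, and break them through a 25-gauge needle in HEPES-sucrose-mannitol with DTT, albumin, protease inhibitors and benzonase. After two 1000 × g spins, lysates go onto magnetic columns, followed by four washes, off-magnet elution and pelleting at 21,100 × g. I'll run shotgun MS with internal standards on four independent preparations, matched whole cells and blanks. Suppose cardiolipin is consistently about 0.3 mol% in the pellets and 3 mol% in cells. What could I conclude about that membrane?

Cardiolipin begins mainly in the inner mitochondrial membrane, and it can reach the final pellet without ever joining a lysosome's limiting membrane. During culture, autophagy delivers mitochondrial material into lysosomes. Some of its cardiolipin is degraded, but any awaiting digestion travels with the iron and survives every wash.

After needle lysis, many mitochondria remain in the 1000 × g supernatant. Most pass through the column, but those tethered to lysosomes or trapped in the matrix can elute with them and will sediment at 21,100 × g. Extraction then pools limiting membrane, internal vesicles, cargo and contaminants. Internal standards quantify that pool, while blanks and consistent repeats cannot identify where its lipids resided.

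Very little mitochondrial material is needed. If cardiolipin makes up roughly 10–20 mol% of mitochondrial lipid, a mitochondrial contribution of just 1.5–3% of pellet lipid explains the entire 0.3 mol%. That is quite plausible even in a good preparation. It would barely affect the major lipid classes, but it could account for all of this one.

The supported conclusion is that the isolated fraction contains 0.3 mol% cardiolipin, tenfold less than whole cells. The limiting membrane's own content remains undetermined and could be zero, with mitochondrial carryover or cargo the likeliest source. Omit cardiolipin from the baseline bilayer. If a trace matters, compare cardiolipin per inner-membrane marker with that in purified mitochondria, and test whether further purification or blocking autophagosome formation lowers it, remembering that cargo proteins and lipids can degrade at different rates.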